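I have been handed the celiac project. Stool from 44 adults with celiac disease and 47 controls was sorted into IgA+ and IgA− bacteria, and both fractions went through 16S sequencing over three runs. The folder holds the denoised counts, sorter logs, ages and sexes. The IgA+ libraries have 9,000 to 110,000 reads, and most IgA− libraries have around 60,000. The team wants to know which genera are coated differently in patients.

What catches my eye is that one fraction's depth swings widely while its partner's stays fairly steady, so pairs are lopsided by different amounts. That can shift the IgA Index even after equal rarefaction. Perhaps denoising loses rare variants from shallow libraries, and subsampling cannot bring them back. The mechanism and size are unsettled, so I need to measure the effect here.

Before anything else, I will save rel_depth = log2(IgA+ reads / IgA− reads) from the raw totals and plot it by diagnosis and run. Then I can rarefy, drop sparse genera and compute −(log pos − log neg) / (log pos + log neg) from relative abundances plus a pseudocount.

I will test rel_depth and run by PERMANOVA on Euclidean distances, then fit index ~ diagnosis + rel_depth + run + age + sex for each genus, controlling the false discovery rate. The team gets results with and without rel_depth, and I will distrust hits that adjustment erases. If patients and controls barely overlap in imbalance, I must request resequencing or call the comparison confounded.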